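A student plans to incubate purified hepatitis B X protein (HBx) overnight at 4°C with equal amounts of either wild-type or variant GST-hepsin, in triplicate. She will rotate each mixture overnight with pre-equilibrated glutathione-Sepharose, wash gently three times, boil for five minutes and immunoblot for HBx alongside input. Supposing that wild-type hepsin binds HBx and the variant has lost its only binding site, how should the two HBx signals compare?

The blot responds to all HBx recovered with the beads, whether it is bound to hepsin, stuck to GST or Sepharose, or simply precipitated. Purified HBx tends to aggregate, and gentle washing after long incubations may leave some behind. Even with no hepsin interaction at all, both lanes could therefore show similar bands. That background should be about equal for the two fusions and would hide the difference only if it greatly exceeded specific recovery. With soluble starting material, a faint band is more likely. Spinning the HBx beforehand reduces it, and a GST-only pull-down measures it.

Signal could also be lost because hepsin is a protease. Reversing the comparison would require the wild type to destroy most of its bound HBx, which is unlikely at 4°C with a recombinant fusion that has had no activation step.

Wild-type GST-hepsin should give a clearly stronger HBx band relative to input. The variant should give a faint or undetectable band, at about the GST-only level, so a trace in that lane would not by itself indicate residual binding.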